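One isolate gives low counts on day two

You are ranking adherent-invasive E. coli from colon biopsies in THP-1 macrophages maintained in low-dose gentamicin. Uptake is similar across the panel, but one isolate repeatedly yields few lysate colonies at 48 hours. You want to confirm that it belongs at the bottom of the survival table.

Most people check bulk macrophage viability, but normal readings can hide live bacteria escaping into gentamicin, which imitates clearance.

Instead, wash twice at 46 hours and switch to antibiotic-free medium. At 48 hours, plate both supernatant and lysate for every isolate. If the supernatant holds a comparatively large share of this isolate's combined count, withhold the verdict of poor survival.

Exclude extracellular multiplication for each isolate by plating macrophage-free supernatant over time or watching for division in that medium. Optical density may miss it. Shorten the incubation if growth begins before collection.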